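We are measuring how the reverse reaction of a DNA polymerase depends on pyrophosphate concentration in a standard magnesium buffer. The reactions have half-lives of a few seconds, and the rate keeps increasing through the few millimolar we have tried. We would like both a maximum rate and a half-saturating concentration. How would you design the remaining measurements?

Go higher, to about twice the half-saturating concentration, and add magnesium only to start each reaction. Premixed solutions precipitate above roughly 5 mM pyrophosphate, whereas fresh mixtures give you around 30 seconds. That figure comes from limited evidence, so confirm by turbidity that several half-lives fit.

Fit k = kmax[PPi]/(Kd,app + [PPi]) without scaling for calculated metal occupancy. When a step other than chemistry limits the rate, the curve can hold even as pyrophosphate approaches total magnesium. If early rates decline instead, raise the magnesium and retest.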